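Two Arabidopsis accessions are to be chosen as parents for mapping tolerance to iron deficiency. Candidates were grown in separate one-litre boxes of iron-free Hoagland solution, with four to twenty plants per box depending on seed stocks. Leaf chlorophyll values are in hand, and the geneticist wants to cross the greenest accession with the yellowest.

Iron starvation induces transporters that also admit manganese and zinc, whose accumulation apparently intensifies yellowing. A box of volume V at metal concentration C holds CV, so each of N plants has CV/N. Raising N from four to twenty therefore cuts supply fivefold, favouring greener leaves regardless of genotype. The ranking may thus reflect seed stocks, leaving little to map. Before crossing, rescreen at equal V/N, ideally 400 ml per plant, with full-strength manganese and zinc and matching iron-fed controls. This argument predicts only direction, so measure the size across several densities.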